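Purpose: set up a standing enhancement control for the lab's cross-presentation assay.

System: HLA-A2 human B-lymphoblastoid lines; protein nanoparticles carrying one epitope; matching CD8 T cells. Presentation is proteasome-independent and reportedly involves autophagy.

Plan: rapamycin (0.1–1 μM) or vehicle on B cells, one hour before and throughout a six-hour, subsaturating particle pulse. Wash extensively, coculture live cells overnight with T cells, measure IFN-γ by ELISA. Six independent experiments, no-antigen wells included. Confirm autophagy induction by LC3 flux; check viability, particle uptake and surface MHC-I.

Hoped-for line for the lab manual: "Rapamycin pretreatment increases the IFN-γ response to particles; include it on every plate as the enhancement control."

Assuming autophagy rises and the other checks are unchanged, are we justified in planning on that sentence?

The sentence requires rapamycin to raise the output of a culture containing two cell types. Unchanged viability, uptake and surface MHC-I remove three alternative explanations, and LC3 flux establishes autophagy induction. All of these, however, describe only the B cells.

Pretreatment followed by washing confines a drug's action to one cell type provided the drug either washes out or stays permanently bound. Rapamycin does neither reliably. It is lipophilic, accumulates in membranes and on abundant FKBP12, and can leave washed cells overnight to enter neighbouring T cells.

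A rough estimate shows whether the amount could matter. Suppose a well receives 50,000 B cells of about 1 pL each, retaining 1–10 μM drug. That is 0.05–0.5 pmol, equivalent to 0.25–2.5 nM in 200 μL. Only some would transfer, but rapamycin inhibits mTORC1 at around nanomolar concentrations and below, so extensive washing does not exclude an effect on the responders.

Such inhibition can reduce IFN-γ output, although the sensitivity of these T cells is unmeasured. Presentation could therefore improve while the ELISA signal stays flat or falls. No-antigen wells would miss this because they have no response to suppress, and six experiments would repeat the same bias. Moreover, involvement of autophagy does not show that it limits presentation, so there may be little gain to offset any suppression.

The manual should not yet be planned around that sentence. Run the comparison with one addition: stimulate T cells with untreated B cells bearing a subsaturating dose of the minimal peptide, alongside antigen-free B cells treated with rapamycin or vehicle and washed identically. A lower response beside the rapamycin-treated cells would reveal transferred suppression. Adopt rapamycin as the standing control only at a dose that reproducibly raises the particle response while leaving this peptide response intact.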